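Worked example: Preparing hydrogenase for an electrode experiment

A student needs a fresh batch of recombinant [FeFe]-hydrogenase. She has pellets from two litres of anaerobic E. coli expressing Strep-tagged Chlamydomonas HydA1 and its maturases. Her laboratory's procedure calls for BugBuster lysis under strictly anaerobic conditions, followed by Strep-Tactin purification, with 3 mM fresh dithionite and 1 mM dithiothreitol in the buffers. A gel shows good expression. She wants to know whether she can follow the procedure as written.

Detergent lysis is a concern with multisubunit [FeFe]-hydrogenases, which can emerge from it purifiable but almost inactive. For those complexes, the default is sonication under argon with dithiothreitol and, where they contain flavin, flavin mononucleotide. This student's enzyme, however, is HydA1, a single-subunit protein that stays highly active after BugBuster lysis. Her buffers also supply the fresh dithionite that reportedly slows its loss of activity. She should follow the procedure as written, measure specific activity as she would for any batch, and proceed to the electrode.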